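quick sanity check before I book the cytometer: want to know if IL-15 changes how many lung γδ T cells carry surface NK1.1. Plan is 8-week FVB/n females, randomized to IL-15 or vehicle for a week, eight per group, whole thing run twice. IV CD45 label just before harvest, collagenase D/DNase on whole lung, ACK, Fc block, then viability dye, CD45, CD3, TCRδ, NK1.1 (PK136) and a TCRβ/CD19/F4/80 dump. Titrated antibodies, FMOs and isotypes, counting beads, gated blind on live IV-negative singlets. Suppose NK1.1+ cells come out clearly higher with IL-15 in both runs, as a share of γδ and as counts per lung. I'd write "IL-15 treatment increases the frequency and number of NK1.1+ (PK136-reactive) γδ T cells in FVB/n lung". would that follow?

Let's start with the strain, because PK136 fails to stain cells from several common mouse lines, including BALB/c. FVB/n is a reactive strain, so we should have something to detect. The subtlety is that PK136 can recognize inhibitory NKR-P1B as well as activating NKR-P1C, depending on the alleles present. That would matter if we named the receptor or inferred its function, but our sentence says PK136-reactive, which is exactly what we measure.

Next, could other cells be creeping into the gate? IL-15 expands NK cells and NK1.1-bearing αβ T cells, so contamination could track with treatment. However, requiring both CD3 and TCRδ excludes NK cells, the dump removes αβ cells and macrophages, and singlet gating limits conjugates. Activated cells can also have higher background, but Fc block, FMOs and isotypes give us a reasonable handle on that.

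Then we have the lung itself. A systemic expansion could simply fill its vessels with γδ cells, but the IV label excludes those exposed to blood. Digestion could clip epitopes, although collagenase D is relatively gentle and both groups receive the same treatment. The share of positive cells could also rise merely because negative cells disappeared, which is why the bead counts matter. Conversely, better overall recovery from treated lungs could raise counts, but would not readily raise the share too. Seeing both increase makes either explanation unlikely.

Finally, we cannot tell whether existing positive cells divided, survived better or arrived from elsewhere, or whether negative cells switched the marker on. Nor can we tell whether IL-15 acted on them directly. The proposed sentence claims only an effect of treatment, so it holds under any of those mechanisms.

I am fairly confident that the conclusion would follow, and the remaining risk of a staining or recovery artifact looks low. We can book the cytometer and go ahead as planned, keeping the sentence as written if both runs come out as you describe.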